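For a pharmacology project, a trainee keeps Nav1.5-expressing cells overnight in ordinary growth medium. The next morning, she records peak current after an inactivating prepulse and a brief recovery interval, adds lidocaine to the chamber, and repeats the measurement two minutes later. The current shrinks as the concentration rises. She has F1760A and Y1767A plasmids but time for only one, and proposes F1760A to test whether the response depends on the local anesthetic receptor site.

**1. When would F1760A be a poor first choice?**

It would be poor for explaining a rise in current after prolonged drug incubation and washout. Mexiletine produces such a chaperone-like effect even in F1760A channels, while Y1767A removes it. In that setting, F1760A alone can make a relevant region look irrelevant.

**2. Does that concern apply to this project?**

It does not. The overnight medium contained no drug, and lidocaine suppresses current within two minutes of reaching the chamber. This is direct block of channels already at the surface. F1760 is the principal residue for that action, so her proposal is sound.

**3. How should she carry out the test?**

She should apply a range of lidocaine concentrations to wild type and F1760A, choosing prepulses that inactivate both to a similar extent. She should then fit the remaining current to I(drug)/I(control) = 1/[1 + (C/IC50)^h], where C is concentration and h is the Hill coefficient. Recovery on washout will help exclude rundown. A clearly higher IC50 in F1760A supports block at the local anesthetic site.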